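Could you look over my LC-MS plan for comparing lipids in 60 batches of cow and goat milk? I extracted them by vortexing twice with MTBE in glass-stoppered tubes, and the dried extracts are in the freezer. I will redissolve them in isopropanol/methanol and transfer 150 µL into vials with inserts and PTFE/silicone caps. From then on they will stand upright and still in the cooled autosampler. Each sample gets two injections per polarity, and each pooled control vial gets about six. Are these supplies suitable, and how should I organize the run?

Your supplies are suitable, so keep the PTFE/silicone caps and the standard injection needle.

These septa become a major source of polysiloxanes when repeated punctures fracture the PTFE and vortexing then washes MTBE over the exposed silicone. Such work needs plain PTFE discs and a conical side-port needle. Your mixing takes place in glass-stoppered tubes, however, and the injection vials stand still with the liquid well below the cap. Solvent never washes a punctured septum. Resealing is useful here because it limits evaporation between injections, and plain discs would give that up.

I would organize the run as follows.

1. Let the closed tubes reach room temperature, then redissolve every extract in the same volume. Mix thoroughly in the tubes, since milk extracts contain a great deal of triglyceride.
2. Combine equal portions of the samples to make your pooled control. Prepare a solvent blank, and treat any extraction blanks exactly like the samples.
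3. Transfer 150 µL to each insert, check for trapped bubbles, and cap the vials. Divide the pool among enough vials to cover the sequence.
4. Load the tray and confirm that a test aliquot stays clear at its temperature, because milk fat can precipitate in the cold.
5. Inject a dilution series of the pool to find a loading at which the abundant lipids respond linearly. Dilute all samples equally if necessary.
6. Run the blanks, then condition the column with several pool injections.
7. Randomize the cow and goat samples, and inject the pool after every eight to ten injections. Put a solvent blank after a concentrated sample to assess carryover.
8. Review retention times, peak areas, and precision in the pooled controls. Flag features that are prominent in the blanks before comparing the two milks.

You can go ahead without ordering anything new.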